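When a method cannot tell a structure from its surroundings, the structure gets credit for both. Purified photosystems, for instance, bring along loosely attached pigment that registers in absorption spectra as though it were built in. Running the samples through one more gentle gradient shows which spectral differences persist.

Similarly, a protein at the edge of a clathrin-coated pit can seem to occupy an adjacent membrane pit, a caveola, because their images overlap. Giving clathrin its own colour lets the microscopist test caveolae that have no such neighbour.

Exercise.

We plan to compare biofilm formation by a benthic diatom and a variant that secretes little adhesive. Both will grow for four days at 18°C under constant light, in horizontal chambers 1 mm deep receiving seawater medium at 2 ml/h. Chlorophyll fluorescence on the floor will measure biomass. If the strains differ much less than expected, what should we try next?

Solution. Everything on the floor contributes to this signal, whether fastened there or not. Diatoms sink, and under such slow flow unattached ones may accumulate, adding fluorescence just as loose pigment adds absorbance. That would favour the variant and could make an important adhesive seem dispensable. For diatoms this is a suspicion to test.

No extra label marks a cell as unattached, so follow the photosystem example and remove the loose material. In spare wild-type chambers, step up the flow until nothing drifts and fluorescence levels off, stopping short of tearing the film. Flush all chambers identically with medium at 18°C, imaging the same fields before and after. If the suspicion is right, the variant should retain a smaller fraction and the gap should widen. Check that the remaining cells are alive before counting them as biofilm.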